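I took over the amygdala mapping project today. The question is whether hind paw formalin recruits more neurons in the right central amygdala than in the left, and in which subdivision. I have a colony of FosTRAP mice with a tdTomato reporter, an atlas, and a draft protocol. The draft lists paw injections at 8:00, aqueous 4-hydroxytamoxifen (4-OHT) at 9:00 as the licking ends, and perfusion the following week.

What else will these mice have experienced by 9:00? I will have restrained them and put a needle in a paw, and the central amygdala responds to both. CreER from that response will still be available, so my map could partly describe the injection procedure.

The end of licking is no deadline, since amygdala activation outlasts it. Even at two hours a saline injection adds labeled cells, whereas by five it adds few. I will therefore pencil in 4-OHT, 50 mg/kg intraperitoneally, for 13:00.

Five hours is not an established optimum, so I need my own check: saline and formalin at both two and five hours, with 4-OHT alone as the floor. I want saline near the floor and formalin clearly above it, whichever delay gives the biggest total.

I will count sides and subdivisions separately at matched levels, then divide each density by that mouse's primary visual cortex density after confirming that treatment does not shift it. My write-up must say that this map favors sustained activity over purely acute responses.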